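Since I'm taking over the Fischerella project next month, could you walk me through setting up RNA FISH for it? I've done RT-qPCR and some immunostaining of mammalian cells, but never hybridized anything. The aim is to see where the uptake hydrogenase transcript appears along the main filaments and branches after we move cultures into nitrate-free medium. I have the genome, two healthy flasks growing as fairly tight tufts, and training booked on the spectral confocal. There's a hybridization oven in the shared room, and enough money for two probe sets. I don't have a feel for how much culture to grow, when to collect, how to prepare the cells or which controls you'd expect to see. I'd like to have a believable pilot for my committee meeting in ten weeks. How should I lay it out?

I'd use HCR RNA FISH, whose amplification helps against pigment fluorescence. Buy about 20 probe pairs each for hupL and nifH, your heterocyst positive control, and budget for hairpins.

1. In weeks 1 and 2, scan unstained fixed filaments before choosing dyes (Alexa 488 and 514 are candidates), then order. Gently fragment tufts and start six 50 ml BG-11 cultures, keeping a backup.
2. In weeks 3 to 5, optimize on spare culture starved of nitrate for 24 and 48 hours. Fix teased tufts in 4% formaldehyde for an hour, then store in cold 70% ethanol. Try lysozyme at 1 and 10 mg/ml for 30 and 60 minutes at 37°C, since permeability is your main hurdle. Working in tubes, hybridize overnight at 37°C and amplify overnight at room temperature.
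3. In weeks 6 and 7, wash three cultures into nitrate-free medium and three into nitrate medium. Collect a few tufts at 0, 12, 18, 24, 48 and 72 hours, freezing some for RT-qPCR. Continue past a blank time point: heterocysts can go dark around 24 hours and label again when older, probably because the new envelope temporarily excludes probes. Fischerella may differ from Anabaena here.
4. In weeks 8 to 10, score 30 filaments per sample, separating main filaments from branches, and repeat any failures. Stage heterocysts by pigment and envelope, since late positives needn't be new cells.

Include stage-matched unstained, hairpin-only, RNase-treated and single-dye controls. Wherever nifH stays dark, check heterocyst permeability with a cheap EUB338 probe. One convincing induced time point, backed by RT-qPCR, makes a believable pilot.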